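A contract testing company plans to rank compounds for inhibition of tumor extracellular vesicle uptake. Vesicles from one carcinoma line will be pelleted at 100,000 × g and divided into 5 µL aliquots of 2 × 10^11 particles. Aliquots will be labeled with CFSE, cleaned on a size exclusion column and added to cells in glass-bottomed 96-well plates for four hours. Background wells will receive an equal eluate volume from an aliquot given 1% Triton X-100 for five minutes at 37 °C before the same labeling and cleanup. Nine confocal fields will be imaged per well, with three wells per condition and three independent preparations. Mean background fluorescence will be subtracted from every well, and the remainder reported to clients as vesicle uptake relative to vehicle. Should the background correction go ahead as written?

The correction works only if Triton removes the vesicle signal while leaving the nonvesicular signal roughly intact.

Free dye should largely be removed by the column, and autofluorescence occurs in both sets of wells. Matching eluate volumes is right, since matching particle counts would undo the control. Detergent carryover is possible, but a column that separates vesicles from soluble protein should also retard most micelles.

The weaker point is lysis itself. Although 1% Triton is customary, solubilization depends on the ratio of detergent to lipid, and your aliquots are very concentrated. At about 5 µL, 1% supplies 50 µg, and 50 µg ÷ 625 g/mol is 80 nmol. A 100 nm vesicle has two leaflets of about 31,000 nm² each, so at 0.65 nm² per lipid it holds 62,000 ÷ 0.65, or roughly 10^5 lipids. Your aliquot would then contain 2 × 10^11 × 10^5 = 2 × 10^16 lipids, which divided by 6 × 10^23 per mole is about 33 nmol.

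That gives 80 ÷ 33, or about 2.4 detergent molecules per lipid. The estimate is rough, but it is marginal for membranes rich in cholesterol and sphingomyelin, particularly in five minutes. Surviving vesicles could be labeled, pass through the column and be taken up in your background wells.

You would then subtract real uptake. If vehicle read 100, a compound 60 and true background 10, remaining uptake would be 50/90, or 56%. With background inflated to 40, it would be 20/60, or 33%. A common subtraction preserves rank order within a preparation, but clients would receive exaggerated inhibition, and replication would not expose it.

I would not proceed as written. First compare an untreated aliquot, your present treatment, and an aliquot diluted twentyfold into 1% Triton, equalizing volumes before labeling and cleanup. Compare particle counts and fluorescence in the vesicle fractions, alongside a detergent-only blank. Adopt the diluted treatment if it lowers the residual signal, and keep yours if they agree. I consider incomplete lysis a substantial risk, though only that comparison can establish it.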